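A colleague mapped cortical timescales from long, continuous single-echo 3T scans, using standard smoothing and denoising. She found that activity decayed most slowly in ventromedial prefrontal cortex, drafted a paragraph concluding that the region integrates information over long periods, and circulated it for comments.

Most people would start by reading the map directly, trusting noise only to shorten timescales. Near the sinuses, however, poor signal can act as slow noise and lengthen them. Reports vary between labs, so she should check by plotting voxel decay time against temporal signal-to-noise ratio (the mean before denoising, divided by the standard deviation). She should regress out that ratio, repeat this in an independent acquisition, and correlate the residual maps. Her paragraph should rest on whatever replicates, while acknowledging that anatomical artifacts can replicate too.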